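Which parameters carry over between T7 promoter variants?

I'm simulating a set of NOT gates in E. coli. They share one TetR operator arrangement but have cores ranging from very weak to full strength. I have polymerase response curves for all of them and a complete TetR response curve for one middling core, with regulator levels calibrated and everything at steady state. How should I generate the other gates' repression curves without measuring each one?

The usual approach copies the measured minimum to every gate, which makes strong cores look too tight. Their residual output above background grows with x = T/K_A, polymerase level divided by the core's activation constant, even at saturating TetR.

Simulate G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx instead, with R representing TetR.

Your polymerase curves provide shared α, β and m, all fitted, and individual K_A values. Your TetR curve provides K_R, n and δ = (floor − β)/x. Reuse those three across gates with this operator arrangement, changing only x. Test the predicted floor on your strongest core.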